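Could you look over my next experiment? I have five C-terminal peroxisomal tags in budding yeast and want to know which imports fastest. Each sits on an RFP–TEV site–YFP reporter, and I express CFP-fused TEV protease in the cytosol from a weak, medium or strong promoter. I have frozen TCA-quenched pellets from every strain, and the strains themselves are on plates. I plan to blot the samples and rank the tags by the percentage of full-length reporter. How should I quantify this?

Rank them by imaging where RFP ends up. Peroxisomes import folded complexes, so TEV probably enters on its substrate and keeps cutting. That route is inferred, but a blot can miss even a tenfold difference, and TCA cannot undo earlier cleavage. RFP released inside stays inside.

Dilute overnight cultures 50-fold into synthetic glucose medium and shake for six hours at 30 °C. Image live cells by confocal microscopy at 100×, with fixed settings and no saturated pixels. Outline peroxisomes using YFP, subtract background, and divide mean peroxisomal RFP by mean cytosolic RFP to get B.

The approximate fraction imported before cleavage is f = Bv/(Bv + 1 − v), where v, the peroxisomal share of cell volume, is about 0.0085. This weighting matters, because puncta four times brighter than cytosol hold only about 3% of the RFP.

Compare tags at matched CFP levels, using a promoter that leaves measurable RFP in both compartments. The highest f marks the fastest tag. Confirm that RFP is punctate without protease and diffuse without a tag, and use your pellets to verify protease activity.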